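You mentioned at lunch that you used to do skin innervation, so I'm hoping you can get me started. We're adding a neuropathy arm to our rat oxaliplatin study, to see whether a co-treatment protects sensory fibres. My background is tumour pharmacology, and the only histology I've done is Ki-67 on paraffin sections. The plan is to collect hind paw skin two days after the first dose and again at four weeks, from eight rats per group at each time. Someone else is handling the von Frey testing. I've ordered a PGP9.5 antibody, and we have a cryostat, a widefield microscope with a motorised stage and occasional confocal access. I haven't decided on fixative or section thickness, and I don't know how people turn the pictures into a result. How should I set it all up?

I'd measure intraepidermal nerve fibre density, the number of fibres entering the epidermis per millimetre, in thick frozen sections. Pilot this on spare rat skin first.

1. Take a 3 mm punch from the same plantar site each time, avoiding the raised pads. Include vehicle, oxaliplatin and combination groups, ideally with co-treatment alone too.
2. Fix flat in Zamboni's fixative overnight at 4°C. PLP is equally good, and 4% paraformaldehyde for a few hours also works. Prolonged fixation weakens staining.
3. Rinse, sink in 30% sucrose, freeze in OCT and cut 50 µm sections perpendicular to the surface. Thin paraffin sections chop up these winding fibres.
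4. Stain free-floating, mixing groups in each batch. Block for an hour in 5% serum with 0.3% Triton X-100, then incubate in PGP9.5 overnight at 4°C, trying 1:500 and 1:1000 initially. Wash well, apply a red or far-red secondary at 1:500 for two hours, and add DAPI. Include a no-primary control.
5. Count blind on the widefield at 40x, focusing through three or four nonadjacent sections per rat. Use confocal stacks at 1 µm steps if haze obscures the crossings.
6. Count each fibre crossing the dermal-epidermal junction once. Branches arising above it don't add to the count, and isolated fragments are excluded. Collagen IV co-staining helps if the boundary is unclear.
7. Divide by epidermal length, traced in Fiji from a tiled image. Use one value per rat in a two-way ANOVA of treatment and time, with combination versus oxaliplatin at four weeks as the main comparison.

Expect little loss at two days, even if the rats are hypersensitive, because acute symptoms largely reflect altered excitability. Protection is only testable if oxaliplatin alone causes loss, so check that your cumulative dose matches a published regimen that does.

PGP9.5 also labels Langerhans cells, whose processes can mimic fibres, so trace doubtful ones to their origin. Bank skin from the other paw as a backup.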